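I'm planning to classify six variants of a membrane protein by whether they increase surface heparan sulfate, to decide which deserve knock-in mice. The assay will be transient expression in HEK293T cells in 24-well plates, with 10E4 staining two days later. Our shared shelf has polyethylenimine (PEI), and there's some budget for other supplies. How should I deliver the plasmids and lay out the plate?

Best answer: Your score will depend on a cell component that a delivery reagent can itself alter. Whenever an assay imposes a loss, it also tests, unintentionally, the ability to withstand that loss, and the final number doesn't say which ability was scored.

With PEI, the imposed loss is internalization of heparan sulfate proteoglycans. A variant that slows it would score above vector and control proteins, even if it did nothing in undisturbed cells. You could end up making a mouse for a phenotype that requires a transfection reagent. Ephrin-B1 probably behaves this way in HEK293T cells, which is reason to check your protein.

A uniform PEI dose across the plate doesn't remove the problem, so spend the budget on Lipofectamine. Use it for wild type, the variants, empty vector and a control membrane protein, and leave some wells untreated on every plate. Harvest together without trypsin and check surface expression. Before scoring, make sure that vector wells match untreated wells, moving to electroporation or inducible expression if they don't. Count a variant as raising heparan sulfate only if it exceeds both the transfected controls and untreated cells with that verified method.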